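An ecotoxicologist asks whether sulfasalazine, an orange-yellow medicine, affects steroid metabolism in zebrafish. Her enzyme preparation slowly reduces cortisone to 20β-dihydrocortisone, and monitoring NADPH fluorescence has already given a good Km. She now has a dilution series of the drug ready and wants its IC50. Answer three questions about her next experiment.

**1. What should she measure?**
She should stop reactions during linear turnover, quantify 20β-dihydrocortisone by LC-MS, and fit percent of uninhibited product formation against dose.

**2. Why not reuse the Km assay, recalibrated for each dose?**
Sulfasalazine can dim NADPH, and blanks may lose signal faster than slow, inhibited reactions. The resulting negative rates stay negative after recalibration. Product has almost no background.

**3. Is fluorescence certain to fail?**
No, the evidence comes from one other system. She can check by comparing inhibited slopes with matched blanks, then measuring product in the same wells.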